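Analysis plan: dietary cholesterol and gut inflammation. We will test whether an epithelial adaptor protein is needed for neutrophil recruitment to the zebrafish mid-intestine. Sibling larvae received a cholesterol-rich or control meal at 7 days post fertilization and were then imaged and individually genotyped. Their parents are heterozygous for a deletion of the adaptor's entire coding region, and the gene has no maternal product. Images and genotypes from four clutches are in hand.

We will compare genotypes directly. Gene suppression becomes doubtful at this age when it relies on morpholino injected into the egg, which has largely worn off. That calls for soaking larvae in 20 µM morpholino from day 6 through the meal, giving partial knockdown in pinocytic mid-intestinal cells. Our homozygotes carry an inherited deletion that cannot fade, so soaking would add nothing.

We will count neutrophils blind, fit a negative binomial model with genotype, diet, their interaction and clutch, and report the interaction with its confidence interval.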